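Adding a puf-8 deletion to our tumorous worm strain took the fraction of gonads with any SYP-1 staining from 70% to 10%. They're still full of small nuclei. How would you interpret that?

My best bet is that losing puf-8 enhances the tumour, so that cells which previously managed to enter meiosis now keep proliferating. That fits its known role in restraining proliferation, since puf-8 loss strongly enhances weak glp-1 gain-of-function alleles. It doesn't by itself place puf-8 in the Notch pathway.

The main alternative is that cells enter meiosis and then return to mitosis. PUF-8 prevents this in spermatocytes, particularly at 25°C, and a tumour that has overgrown its meiotic cells could look identical in adults. Small nuclei alone also don't prove proliferation, as they could be arrested cells or sperm. Less likely, you've lost only the marker. Removing translational regulators can do this, as with HIM-3 in gld-1 gls-1, though it may not apply to puf-8 and SYP-1.

The quickest way to separate these is to stain both strains at L4 and one day later for SYP-1, phospho-H3, REC-8 and phospho-SUN-1, in separate batches if needed. Failed entry predicts nucleoplasmic REC-8 and divisions throughout, with few meiotic cells at either age. Reversion predicts early meiotic cells followed by proximal divisions. A zone of crescent nuclei with reduced nucleoplasmic REC-8 and nuclear envelope phospho-SUN-1 means entry even without SYP-1, suggesting a synapsis or SYP-1 expression defect. Don't count isolated phospho-SUN-1 nuclei, which may be dividing.

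Include wild type and the puf-8 single at the same temperature, with a germ granule co-stain to exclude poor antibody penetration. Score about 30 gonads per genotype blind, recording the extent of staining too. If reversion still looks plausible, feminise the germ line with fog-1 or fem-3 RNAi, which should suppress a spermatocyte-derived tumour.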